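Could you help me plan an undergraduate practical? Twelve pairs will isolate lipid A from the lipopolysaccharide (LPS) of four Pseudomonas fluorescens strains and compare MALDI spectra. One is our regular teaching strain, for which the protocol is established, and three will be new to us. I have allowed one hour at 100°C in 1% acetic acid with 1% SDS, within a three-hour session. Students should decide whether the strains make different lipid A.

These spectra come from lipid A that acid has cut free of the polysaccharide, so uncleaved LPS can leave students with little to measure. In Burkholderia pseudomallei, your conditions cleave several strains but fail on another. The cause may be its core polysaccharide or aggregation in the preparation. In case P. fluorescens varies likewise, rehearse before term.

Hydrolyze a little of all four, using the teaching strain as the control. Run equal treated and untreated loads on SDS-PAGE and silver-stain. The ladder, or rough LPS band, should vanish.

Where it survives, raise both acid and SDS to 2%, then if necessary 4%, taking hourly gel samples over about four hours at 100°C.

For those strains, compare spectra with an independent preparation given 1 M acetic acid at 100°C for 1.5 to 4 hours. To catch damage common to both, run the teaching strain under standard and stronger conditions, looking for loss of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains.

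Print each strain's mildest effective conditions in the handout, and start any long incubations before class.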